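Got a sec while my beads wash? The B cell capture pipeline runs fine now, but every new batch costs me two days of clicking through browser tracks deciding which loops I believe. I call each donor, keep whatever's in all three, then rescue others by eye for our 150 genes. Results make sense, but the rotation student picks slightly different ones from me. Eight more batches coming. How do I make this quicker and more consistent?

I'd call the three donors jointly and replace the rescue by eye with a scripted rule. Requiring three exact matches discards real loops that narrowly miss in one donor or, because reads are sparse, peak a few fragments away. Those are probably most of what you're rescuing.

1. Run the donors as replicates in CHiCAGO, or your caller's equivalent, and start with the usual score cutoff of 5. Keep the individual results as supporting evidence.

2. Build one table for your 150 genes, with the joint score, distance, and each donor's score, observed and expected counts, and distance to its nearest call for that bait.

3. Write down the rule. I'd start by accepting a joint score of at least 5 with support in at least two donors, meaning counts above expected or, for dispersed baits such as promoters, a call within 20 kb. The benefit of that tolerance varies between labs and callers, so check it against your nearest-call distances. It's too coarse to pinpoint an enhancer. Flag joint scores of 3 to 5, or calls driven by one donor, as borderline. Script any other criteria you use by eye, such as exclusion of poorly mapping regions.

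4. Test it on a finished batch. You and the student should independently judge about 50 candidates, including rejects, with gene names and scores hidden. Compare those verdicts with the rule, adjust once, then freeze the settings and software versions for all eight batches.

5. Generate the plots automatically with plotBaits or pyGenomeTracks, showing donors on the same normalised scale. Review only borderline loops that would change a conclusion or an experiment, and log overrides in a separate column.

Setup should take about the two days you now spend on one batch, and review should then take an hour or two. If counts are too sparse, particularly with a four-cutter, use roughly 5 kb bins at the cost of some resolution. If you can't rerun the calling, a score of 5 in one donor and at least 3 in another, within your tolerance, is a reasonable stopgap.

Rerun your earlier batches under the same rule. If you later compare batches or conditions, test counts across the union of loops with Chicdiff or DESeq2, because a missing call doesn't establish a lost contact.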